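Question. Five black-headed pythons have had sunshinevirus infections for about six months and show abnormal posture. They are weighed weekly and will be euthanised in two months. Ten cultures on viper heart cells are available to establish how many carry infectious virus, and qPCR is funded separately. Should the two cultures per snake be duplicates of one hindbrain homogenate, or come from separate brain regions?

Model answer. Both designs stake every replicate on the organ that seems sickest. In a prolonged infection, harm can persist where little viable agent remains, and replicates from such a site all share its handicap.

Brain behaves this way in persistently infected carpet pythons, for reasons still untested: it bears lesions, but virus grows from swabs, liver and kidney instead. If black-headed pythons are similar, either design would give closely agreeing negatives and undercount carriers.

I would therefore vary the specimen. Take oral-cloacal swabs at every weighing and freeze a portion. Culture each snake's highest-load swab by qPCR, clarified and filtered at 0.45 µm, with antibacterials and antifungals. Use its second culture for pooled liver and kidney. Syncytia, confirmed by supernatant qPCR, would show that these sources work in this species too.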